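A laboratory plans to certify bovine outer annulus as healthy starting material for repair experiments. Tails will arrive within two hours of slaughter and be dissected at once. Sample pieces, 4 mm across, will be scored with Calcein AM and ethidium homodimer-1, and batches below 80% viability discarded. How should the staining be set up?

Deterioration in transit is the usual fear, but such prompt delivery makes it unlikely. More important is that the cells lie embedded in dense material, and whatever a label cannot reach is recorded as missing. Antibodies applied to intact T cells, for example, overlook the receptor TIM-3 held inside, understating its abundance.

Here collagenous matrix probably impedes Calcein AM. Living cells stay dark even in small pieces, dead ones still take up ethidium, and a batch that is about 90% viable can score around 3%. Good tissue would be thrown away.

Begin, therefore, by digesting the pieces for 1 hour at 37°C in serum-free DMEM with 1 mg/mL Collagenase P. Follow with an hour in 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1, warm and dark. A dead control cannot detect failure of the live stain, so establish first that freshly dissected tissue from each region to be certified reads above roughly 85%.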